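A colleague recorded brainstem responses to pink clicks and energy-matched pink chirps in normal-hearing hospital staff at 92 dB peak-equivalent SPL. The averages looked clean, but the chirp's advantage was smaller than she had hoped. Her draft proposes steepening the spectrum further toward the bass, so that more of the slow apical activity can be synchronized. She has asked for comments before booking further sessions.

Intense low frequencies excite the cochlear base too. A chirp probably puts this excitation out of step with the base's on-frequency response, reducing its contribution. Bass emphasis increases that penalty without lifting percentage apical gain, so she should try white instead, including for wave V.

Because the mechanism is inferred, she should test both spectra. Recording clicks and chirps unmasked and under matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz gives bands by successive subtraction. After alignment, she should calculate each band's percentage amplitude change from click to chirp, looking for deeper basal drops with pink.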